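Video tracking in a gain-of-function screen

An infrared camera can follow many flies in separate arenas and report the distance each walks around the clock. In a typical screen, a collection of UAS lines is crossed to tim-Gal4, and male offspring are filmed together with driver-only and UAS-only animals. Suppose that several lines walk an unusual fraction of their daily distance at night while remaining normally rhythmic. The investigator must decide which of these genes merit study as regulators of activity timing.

A hit must stand out from flies expressing irrelevant proteins under the same driver. With tim-Gal4, even a protein with no role in fly behavior can redistribute activity between day and night while leaving free-running period and rhythm strength normal. Parental controls produce no Gal4-driven protein, so a screen scored against them can reward expression itself. Finer tracking and larger samples only measure that misleading difference more precisely.

Retest each candidate beside two unrelated lines, such as UAS-lacZ and UAS-luciferase, all crossed to the driver. Use the same background and copy number and, where available, the same vector and insertion site. Include the outcrossed driver and every outcrossed UAS line. One candidate thus requires seven genotypes, or nine for an enzyme accompanied by its catalytic mutant.

Film roughly 32 flies per genotype concurrently, for five days under a light-dark cycle and four or more in constant darkness. For every animal, calculate (D − N)/(D + N), where D and N are mean distances walked by day and by night. Treat the two lighting conditions separately, using subjective day and night in darkness, and plot both distances as well as the index.

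Next, measure how far, and in which direction, each unrelated protein departs from its parental controls. This baseline must be found locally, because evidence for the artifact is confined to males and one driver, and its cause is unsettled.

Then make the decisive comparison, using ANOVA with Tukey's test. Retain a candidate only if it differs consistently from both unrelated proteins and its own parental controls, and confirm that variation among undriven UAS lines does not account for this. A catalytic interpretation further requires a difference from the mutant at similar protein levels. That mutant cannot replace the unrelated proteins, since a shared phenotype might reflect remaining activity, binding or expression burden.

Candidates whose shifts are reproduced by unrelated proteins show no evidence of a specific effect. Those awaiting the comparison should be listed as unresolved, with no function assigned.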